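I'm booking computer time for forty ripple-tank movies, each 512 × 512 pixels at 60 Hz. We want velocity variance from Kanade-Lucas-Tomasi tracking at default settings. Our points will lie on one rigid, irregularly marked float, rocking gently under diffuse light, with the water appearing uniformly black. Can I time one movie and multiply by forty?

Your estimate assumes that small-window matching will work on a wavy surface. It can fail where a pattern changes shape among near copies of itself, probably because a neighbour becomes the best match. On bare ripples, the resulting jumps inflate variance, and you would budget for a slower 129 × 129 window, with one pyramid level and a forward-backward limit of 8 pixels.

That confusion needs ripples in the image, however, and yours will show none. The float's markings keep their shape, and the black water offers nothing to mistake for them.

So keep the 31 × 31 window and three levels, with the 0.25-pixel limit that suits solid objects. Time a movie of typical length with your intended number of points, multiply by forty, and book that.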